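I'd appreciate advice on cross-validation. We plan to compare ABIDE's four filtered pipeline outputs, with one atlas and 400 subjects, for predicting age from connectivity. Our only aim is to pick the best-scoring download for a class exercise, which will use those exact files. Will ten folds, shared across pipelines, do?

Comparing data that others prepared raises the possibility that a named step never ran, so that its effect is credited to something else. Indeed, ABIDE's "filtered" NIAK series equal its unfiltered ones, while the other three are band-passed. Anyone explaining a pipeline gap must first compare variants and spectra, then match the filtering.

But that mistake needs a claim about why the outputs differ, and you are making none. Missing filtering may affect NIAK's score, yet your students will receive the same files, so that score is the relevant one.

Use your ten shared folds on the downloads as they stand. Keep feature selection and tuning inside the training folds, and choose the download with the lowest mean held-out error.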